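A hasty reader, seeing that an antibody barely binds refrigerated respiratory syncytial virus, might reject the antibody. But its target, the initial shape of a viral surface protein, can largely disappear within days through spontaneous refolding. The assay then reports on storage history. Any measurement can mislead in this way when its target lasts less well than the experimenter assumes.

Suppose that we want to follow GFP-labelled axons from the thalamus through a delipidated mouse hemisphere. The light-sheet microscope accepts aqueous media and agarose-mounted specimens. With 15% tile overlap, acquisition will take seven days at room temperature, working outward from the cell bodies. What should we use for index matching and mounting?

This job also requires a detectable state to survive until its turn comes, and losses accumulate with every day of delay. Fluorescent GFP corresponds to the protein's initial shape, and the chamber to the refrigerator. Distant branches, imaged last, may be so dim that axons seem to stop short. The resemblance does not show that GFP refolds, and here illumination causes additional loss.

Use a medium containing 1% EDTP (Quadrol). Through an unknown mechanism, it raises brightness in cleared tissue about 1.4-fold and gives partial protection over days.

Combine, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine and 1% EDTP, with water for the remainder, and measure the refractive index. Incubate the tissue in darkness at 25 °C until transparent, changing the solution daily. Embed in 2% agarose made in the same solution and set it at 4 °C. Keep 1% EDTP in the bath throughout, use low exposure, and repeat the first tile on day seven.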